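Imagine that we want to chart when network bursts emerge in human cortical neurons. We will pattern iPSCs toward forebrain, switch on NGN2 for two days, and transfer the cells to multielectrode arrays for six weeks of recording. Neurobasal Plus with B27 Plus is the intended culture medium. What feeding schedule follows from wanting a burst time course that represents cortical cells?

Each recorded spike comes from a neuron, whatever its regional identity. Bursting therefore cannot certify that the cells are cortical, and we must secure that during culture.

Identity depends on both patterning and the medium that follows. Plus given at replating pushes even forebrain-patterned cells posteriorly, raising HOXA1 and lowering TBR1 mRNA. Given a week later, it largely spares their identity, and the cultures still become active.

The schedule follows from this timing. We pattern, induce, replate in standard Neurobasal with retinoid-free B27, and introduce both Plus components seven days afterward.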